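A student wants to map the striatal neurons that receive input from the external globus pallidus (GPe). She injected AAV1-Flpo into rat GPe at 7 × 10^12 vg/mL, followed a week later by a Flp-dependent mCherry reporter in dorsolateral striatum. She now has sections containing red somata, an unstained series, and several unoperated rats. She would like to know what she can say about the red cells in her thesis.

**1. Striatum projects massively to GPe, and AAV1 also travels retrogradely. Must most red cells be retrogradely labeled?**

No. Projection strength can greatly overpredict contamination, and this preparation appears to label mainly GPe recipients. Results differ between labs, however, so she should test her own.

**2. How can she distinguish the routes?**

They predict different locations. GPe boutons are roughly fivefold denser in matrix than in striosomes, whereas GPe-projecting somata are evenly distributed. In separate rats, she should label GPe axons, confirming VGAT-positive boutons, and inject 5% FluoroGold into GPe at least four days before perfusion. After outlining striosomes with mu-opioid receptor staining, she pairs each with equal adjacent matrix within the reporter's spread and calculates matrix/(matrix + striosome) per animal.

**3. What would justify calling them putative recipients?**

The mCherry fraction must shift strongly from FluoroGold's toward the bouton pattern. The retrograde share is then roughly at most (1 − mCherry fraction)/(1 − FluoroGold fraction), assuming retrograde AAV1 samples cells as FluoroGold does. A constitutive reporter with the same capsid should also label both compartments comparably.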